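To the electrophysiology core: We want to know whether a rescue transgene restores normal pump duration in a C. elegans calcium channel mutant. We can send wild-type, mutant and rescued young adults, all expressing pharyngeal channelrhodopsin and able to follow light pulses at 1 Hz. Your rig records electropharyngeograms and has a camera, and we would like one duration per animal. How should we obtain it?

Reply: Different pumping rates would ordinarily confound this comparison, but all three strains can be paced alike.

What needs deciding is when a pump counts as finished, since its parts finish at different times. If you time any such event by the part that ends first and most conspicuously, a lingering second part is invisible.

The customary endpoint, the large R spike, belongs to the corpus. The terminal bulb repolarizes later, at the small r spike. Your rescued animals could thus look normal from E to R while their bulbs still contract too long, and you would call a partial rescue complete. E-to-R can likewise overlook the longer pumps that nemadipine-A produces in paced wild types. Not all labs see the same thing, so we should check both intervals in your strains.

We propose pacing at 1 Hz, dropping each train's first five pumps, and marking r by hand with genotypes concealed. You will receive each animal's E-to-r alongside its E-to-R, plus the fraction of pumps scorable. Where r is often unclear, we will film the grinder from movement onset to maximal displacement. Judge the rescue on that full duration.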